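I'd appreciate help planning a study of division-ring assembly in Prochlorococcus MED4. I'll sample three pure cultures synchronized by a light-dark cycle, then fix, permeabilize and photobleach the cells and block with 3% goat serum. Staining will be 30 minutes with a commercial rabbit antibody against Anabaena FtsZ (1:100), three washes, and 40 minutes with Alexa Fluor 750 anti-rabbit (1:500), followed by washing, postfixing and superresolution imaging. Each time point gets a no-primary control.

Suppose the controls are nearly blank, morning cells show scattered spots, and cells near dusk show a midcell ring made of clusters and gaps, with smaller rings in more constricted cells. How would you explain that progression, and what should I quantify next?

The progression most likely reflects FtsZ moving from dispersed molecules or short filaments in the morning into a discontinuous midcell ring that narrows as the cell divides.

This fits the timing of synchronized MED4, which divides around dusk and early night. Although the antibody was raised against Anabaena FtsZ, the protein is well conserved, and an off-target antigen would be unlikely to form a ring that tracks constriction. Your blank controls also exclude appreciable residual autofluorescence and nonspecific secondary binding. Clusters are expected because Z rings consist of short, overlapping filaments, though some individual gaps will reflect incomplete labelling.

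Next, quantify the fraction of cells with rings at each time point and the share of signal at midcell. Then plot ring diameter against the width of the constriction, and measure ring thickness, cluster number, cluster size and the fraction of the circumference occupied. Use face-on or 3D reconstructions for these measurements, merge repeated blinks, and treat the three cultures as your replicates.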